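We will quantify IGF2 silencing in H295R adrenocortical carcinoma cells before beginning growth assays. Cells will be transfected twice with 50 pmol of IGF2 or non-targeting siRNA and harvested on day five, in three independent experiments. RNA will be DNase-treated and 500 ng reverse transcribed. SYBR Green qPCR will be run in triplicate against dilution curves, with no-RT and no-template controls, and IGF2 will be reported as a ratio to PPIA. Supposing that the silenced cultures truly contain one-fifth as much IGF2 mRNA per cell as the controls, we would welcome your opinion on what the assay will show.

Your ratio will track IGF2 per cell as long as PPIA per cell stays similar, so I would look there first. Transfection lipid and duplex RNA can stress cells, but both arms receive them twice. Losing IGF2 could slow growth and lower PPIA somewhat, although it would have to halve to make your 80% knock-down read as 60%, and fall fivefold to hide it. That is unlikely for this abundant housekeeping transcript. With 500 ng in every reaction, similar raw PPIA Cq values will be reassuring, and a second reference gene would settle any consistent shift.

The siRNA also leaves cleavage fragments that could be amplified, understating the silencing. These are normally degraded quickly, so they should contribute little on day five, and an amplicon spanning the target site avoids the issue. Any siRNA carried through extraction is too dilute and too short to be a likely source of interference.

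The remaining chemistry could matter if it treated the arms differently. DNase removes genomic DNA, including the PPIA pseudogenes that could inflate your reference, and the no-RT wells check that. Heating with its divalent cations can nick RNA, but does so in both arms and matters little for short amplicons. Reverse transcription of 500 ng is within the usual linear range, even with the abundant IGF2 of H295R cells. SYBR Green also reports primer dimers, but both targets should appear far earlier than those, and your dilution curves and no-template wells cover efficiency and background.

I expect the assay to show an IGF2/PPIA ratio of about 0.2 relative to the non-targeting control, or roughly 80% silencing. At near-perfect efficiency, IGF2 will come up about 2.3 cycles later while PPIA barely moves. Individual experiments might fall roughly between 0.15 and 0.3, and you can run the assay as planned.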